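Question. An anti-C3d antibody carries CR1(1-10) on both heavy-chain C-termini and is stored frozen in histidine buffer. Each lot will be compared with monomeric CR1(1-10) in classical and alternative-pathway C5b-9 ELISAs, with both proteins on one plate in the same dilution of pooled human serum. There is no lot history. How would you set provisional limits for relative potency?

Model answer. Variation in serum activity is the usual concern, but sample and reference share a plate and a serum, so it should largely cancel.

More important is that the sample has two binding units joined together, while the reference has one. Where targets are crowded on a surface, the first unit to bind can hold its partner beside another target. The pair may then do far more than two free units, and how much more depends on what each assay presents.

Here the crowded target is the C3b on which alternative-pathway convertases assemble. Classical convertases are built on C4b and appear to benefit less. A shared limit centred on twofold would therefore sit too low for the alternative pathway, rejecting sound lots while admitting some that had lost an arm.

This format is about 6 to 12 times as potent as the monomer in the alternative pathway, probably through bivalent binding to C3b, but only about twice as potent in the classical pathway. Each needs its own limits. Calculate R as monomer IC50 divided by fusion IC50, in moles of intact protein, from curves that reach both plateaus. Begin with about 4-15 for the alternative pathway and 1-3 for the classical, as judgments that allow for assay noise. Check any lot with an alternative R of 1-3 for clipping. Once verified lots have been run independently, replace each range with that pathway's mean log R plus or minus three standard deviations.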